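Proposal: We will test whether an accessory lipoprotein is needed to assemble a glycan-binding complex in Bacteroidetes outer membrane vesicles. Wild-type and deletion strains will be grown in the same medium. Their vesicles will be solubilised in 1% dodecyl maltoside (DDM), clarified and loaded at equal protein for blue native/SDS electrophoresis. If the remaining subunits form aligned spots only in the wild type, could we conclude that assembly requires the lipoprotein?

Review: The samples are matched for protein, but everything else that the detergent dissolves is carried along unmeasured. Such passengers can degrade a separation, and need not be equally plentiful in two samples. A difference in how well the samples run can then pass for a difference in what they contain.

The passenger of concern here is vesicle lipid. If the mutant extract carries more per microgram of protein, an intact complex might smear beyond recognition, and the lipoprotein would be credited with a role it does not have. The proposed result alone would not establish the claim.

Vesicle extracts can smear despite clarification, and washing can resolve complexes that otherwise go unseen. The evidence is qualitative and the role of lipid unconfirmed, but the step is cheap to include. Before adding dye, dilute both extracts about tenfold in cold native buffer with 0.5% DDM, and reconcentrate to their original volumes on 100 kDa regenerated cellulose ultrafilters. Measure protein again, run equal loads alongside untreated portions, and check the filtrates for lost subunits. Infer an assembly or stability defect only if the complex is still missing from a washed mutant sample in which unrelated complexes resolve sharply.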